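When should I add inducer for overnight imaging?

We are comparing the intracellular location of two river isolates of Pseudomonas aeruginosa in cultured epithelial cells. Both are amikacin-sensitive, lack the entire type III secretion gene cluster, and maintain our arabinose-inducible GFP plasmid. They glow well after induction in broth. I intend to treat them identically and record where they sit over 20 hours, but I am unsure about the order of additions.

Kill the extracellular bacteria first, and then induce both isolates in the same way. Bacteria that make GFP before the antibiotic can remain fluorescent after death and stick to cells, where they are easily mistaken for internal ones.

You would need to reconsider a common label if either isolate had a functional type III secretion system. Arabinose induction of plasmid GFP can dampen that system and the cytoplasmic spread it supports, hiding differences between strains. Since the gene cluster is absent from both of yours, that bias cannot arise, and your design is appropriate.

Grow the inocula without arabinose and start with a multiplicity of 10. After 3 hours, replace the medium with medium containing propidium iodide and 200 µg/mL amikacin. Between 30 and 45 minutes later, add one volume of 10% L-arabinose to nine volumes of medium in every well. Collect a frame each hour from hour 4 through hour 20. Record location only in invaded cells that remain propidium iodide-negative, applying the same scoring rules to both isolates.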